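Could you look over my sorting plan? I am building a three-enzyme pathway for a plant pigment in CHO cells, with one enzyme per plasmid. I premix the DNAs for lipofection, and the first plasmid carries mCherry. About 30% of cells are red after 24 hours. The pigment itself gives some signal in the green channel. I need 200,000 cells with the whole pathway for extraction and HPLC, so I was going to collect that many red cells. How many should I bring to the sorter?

Before booking, add reporters to the other two plasmids, because your red gate will include cells missing an enzyme. Although lipofected cells can contain thousands of plasmid copies, only around half of those expressing anything may detectably express all three. With four plasmids, it is nearer a third. That guide comes from a single human line and lipid reagent, so your CHO cells need their own measurement and could do better.

1. Keep mCherry, and add bright blue and near-infrared reporters. Leave green free, and check that the pigment does not spill into your chosen channels. If you cannot separate three reporters, put two enzymes on one plasmid.

2. Transfect each plasmid alone to provide compensation or unmixing controls.

3. Prepare three more wells, each omitting a different plasmid. Use each to set the threshold for its missing reporter. Expect co-lipofection to roughly halve brightness, which can make dim but complete cells look partial.

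4. Gate live singlets, then require all three colors. Record the fraction with any color separately from the fraction with all three.

5. Pilot your usual total DNA split three ways alongside a full dose of each plasmid. Compare triple-positive yield, geometric mean intensity and toxicity. Do not count on the larger dose, since extra DNA tends to harm cells without restoring co-expression.

6. Divide 200,000 by the measured triple-positive fraction. If that turned out to be 20%, you would need one million live singlets, plus an allowance for sorting losses. Do not substitute 0.3 cubed, which would underestimate the overlap.

7. Reanalyze a little of the sorted material for purity. Collect partial and negative cells too, and compare pigment per cell across the three populations by HPLC.

You can skip plasmid qPCR on the sorted cells. Finding all three DNAs would not show that all three enzymes were being made.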